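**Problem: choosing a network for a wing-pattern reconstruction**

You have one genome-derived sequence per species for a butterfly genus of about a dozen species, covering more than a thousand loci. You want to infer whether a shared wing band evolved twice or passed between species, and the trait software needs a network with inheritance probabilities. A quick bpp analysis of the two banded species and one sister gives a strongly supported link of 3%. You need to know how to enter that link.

**Likely difficulty.** The trait software will take the link as given. Yet with single sequences, a decisive link of a few percent can come and go as species or other gene-flow events enter the model. Concordant triplets, summary tests and simulations under the small model cannot rule this out.

**Action.** Vary both the species and the events before building the network.

1. Begin with the whole genus on a fixed tree. Divide the loci at random into halves for speed and replication. Time a pilot, as runs may take days.
2. Locate major gene flow elsewhere, including among ancestors and between sisters, which triplet summary tests miss. Fit both directions with `thetamodel = linked-msci` to keep population size constant across events. When an introgression time presses against a divergence time, try the adjoining branch, then both placements together.
3. In parallel, test the link using different third species, and using about five species that include participants in the major events.
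4. Run the intermediate and whole-genus sets with those events and without them.
5. For each direction, use a uniform prior on φ and compute B ≈ Prior(φ<ε)/Posterior(φ<ε), first at ε=0.01 and then at 0.001. Read B>100 as support and B≤0.01 as rejection.
6. List φ, its interval and B by species set, model and half.

**Decision.** Enter the link as established only if support persists, including across the whole genus. If verdicts conflict, label it unresolved, reconstruct the band both with and without it, and report any conclusion that depends on it as open.

**Limits.** This behaviour is thinly documented, and the whole-genus answer may also be wrong. Strong links appear less vulnerable. Check the donor's and recipient's θ intervals, because poorly estimated population sizes and chimeric consensus sequences are suspected causes. Phased data from more butterflies, particularly the recipient, are a plausible but unproven fix.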